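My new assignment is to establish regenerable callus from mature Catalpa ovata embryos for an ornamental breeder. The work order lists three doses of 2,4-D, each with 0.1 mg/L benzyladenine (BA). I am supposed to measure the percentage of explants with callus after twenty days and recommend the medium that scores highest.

I could end up recommending a medium whose tissue dies. In the related Catalpa bungei, such recipes tend to give brown, doomed callus, while BA-rich medium gives compact green callus that can turn embryogenic after passing through DKW and back to MS. I do not know whether this carries over, so I will add MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid alongside the requested treatments. I will tally green, yellow and brown callus separately, subculture both green and yellow tissue, and base my recommendation on which produces embryos.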